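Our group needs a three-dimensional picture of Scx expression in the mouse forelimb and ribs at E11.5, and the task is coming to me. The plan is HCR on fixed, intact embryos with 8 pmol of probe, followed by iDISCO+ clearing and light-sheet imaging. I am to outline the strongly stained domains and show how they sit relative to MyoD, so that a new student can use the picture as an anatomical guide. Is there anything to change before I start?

The case that would worry me is dating a weak transcript in the face. This workflow shows no Scx in the E11.5 jaw, even with doubled probe, although unfixed, fresh-frozen sections show low facial Scx by confocal. If I had to say when facial Scx starts, or whether it follows MyoD, I would cut those sections.

My targets, though, are ribs and limb, where Scx is obvious in E11.5 whole mounts with 8 pmol of probe. I'm outlining strong signal at a single age, and nothing in the guide depends on a blank region being truly negative. Whatever explains the facial miss, it doesn't undo staining that I can plainly see. Intact embryos also preserve the spatial relationships the student needs.

My steps will be these.

1. I'll collect E11.5 embryos, confirm their stage, and fix them by our standard whole-mount protocol, taking care not to damage the limb buds or flank.
2. I'll hybridize with 8 pmol of Scx probe, double the usual 4 pmol, because that is the condition that gives clear signal in these tissues. MyoD will go in a separate channel with a different amplifier.
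3. I'll carry a no-probe embryo through the same washes and amplification so that I can recognize autofluorescence.
4. I'll clear with iDISCO+ and acquire light-sheet stacks covering the forelimb and rib region, using the same settings for the control.
5. I'll outline the bright Scx domains, overlay MyoD, and make sure the pattern repeats across embryos before choosing one for the illustration.
6. I'll put the stage, probe amount, clearing method and microscope in the legend, and describe the outlines as domains of readily detected Scx.

The plan suits the question as it stands. I'll reserve the light sheet and go ahead with the whole mounts.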